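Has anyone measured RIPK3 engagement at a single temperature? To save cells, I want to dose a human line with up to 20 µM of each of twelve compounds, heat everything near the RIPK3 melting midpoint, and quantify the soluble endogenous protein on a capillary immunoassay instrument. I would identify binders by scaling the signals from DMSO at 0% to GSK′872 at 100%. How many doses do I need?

Expect that scale to collapse however many doses you use. GSK′872 binds RIPK3, but its cellular melting curve overlaps with vehicle, and sampling one temperature creates no separation. You would be dividing by noise. The evidence is limited to western blots, so check those two controls if you hope to resolve something tiny.

Screen on recombinant human RIPK3 kinase domain instead, where GSK′872 responds. Run SYPRO Orange melts with threefold dilutions from 30 µM, then confirm by ATP-site competition or kinase activity. Trust negatives only where GSK′872 worked.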